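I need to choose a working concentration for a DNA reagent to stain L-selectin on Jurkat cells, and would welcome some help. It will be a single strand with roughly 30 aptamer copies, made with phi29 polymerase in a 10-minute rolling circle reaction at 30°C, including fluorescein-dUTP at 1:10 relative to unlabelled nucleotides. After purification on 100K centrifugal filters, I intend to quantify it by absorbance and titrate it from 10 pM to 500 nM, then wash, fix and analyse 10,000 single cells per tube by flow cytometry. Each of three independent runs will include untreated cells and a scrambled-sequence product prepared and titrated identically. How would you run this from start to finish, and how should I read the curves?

My first concern is that a long, fluorescein-bearing polyanion could stick to cells regardless of L-selectin. The scrambled product shares its length and chemistry, so it measures that background directly. To spoil the titration, sticking would have to rival specific binding at low concentrations, which is unlikely with thirty aptamers binding cooperatively. I would expect it mainly near 500 nM, roughly 0.3 mg/mL for a 2,000-base strand, and on dead cells.

I also wonder whether labelled uracils disturb folding. At this ratio most thymidine positions should remain unmodified, and only some repeats need to work, so I would keep the labelling.

I would circularise the templates, run both reactions, heat-inactivate the polymerase and wash on the filters until the filtrate is no longer fluorescent. I would check size on a gel, convert absorbance to strand concentration using that approximate length, and compare dye per base between products. After heating and cooling the DNA to fold it, I would prepare threefold dilutions in buffer containing calcium, magnesium and albumin. I would stain about 100,000 healthy cells per tube for 30 minutes in the dark, keeping them cold to limit L-selectin shedding and uptake. Then I would wash in the same buffer, fix, resuspend at pH 7.4 and record median fluorescence from intact single cells, ideally using a fixable viability dye.

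I would subtract untreated-cell fluorescence and plot both curves against log concentration. The aptamer should rise and level off well before the scrambled signal climbs, and their difference represents sequence-specific binding. The midpoint is an apparent affinity, since multivalency and reagent depletion both affect it. Choose the lowest concentration giving about 90% of the specific plateau with little scrambled signal in all three runs. My rough expectation is the nanomolar to tens-of-nanomolar range.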